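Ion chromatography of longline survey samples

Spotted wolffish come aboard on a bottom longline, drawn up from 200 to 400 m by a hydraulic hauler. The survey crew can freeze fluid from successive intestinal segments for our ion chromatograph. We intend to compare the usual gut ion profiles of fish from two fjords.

Seawater contains more NaCl and less Mg²⁺ than resting intestinal fluid. Hauling probably forces some inside, creating an apparent absorption gradient that precise chromatography cannot correct.

1. Tank survivors from both fjords in aerated seawater at their bottom temperatures, allowing recovery.
2. Stagger dissections from about nine days onward, each following four unfed, unhandled days. Recovery time is uncertain, so look for a plateau.
3. Compare fjords using plateau values. Run deck samples alongside only as a capture-affected comparison, since their differences may reflect hauling.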